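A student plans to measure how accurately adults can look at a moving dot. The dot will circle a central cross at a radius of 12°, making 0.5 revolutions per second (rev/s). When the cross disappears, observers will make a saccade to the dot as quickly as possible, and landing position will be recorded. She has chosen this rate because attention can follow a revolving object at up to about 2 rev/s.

**1. Will the saccades reach the orbit?**

No. Saccades to revolving targets fall short even at rates that attention follows easily. She should expect to lose about a quarter of the amplitude at her chosen rate, and nearly half at 2 rev/s. The tracking limit comes from different tasks and is a guide to covert tracking.

**2. How should she choose the speed?**

Undershoot appears to follow linear speed, so her best bet is a ceiling near 20°/s. Dividing by 2π times the radius gives about 0.26 rev/s. She should pilot speeds around that value, intermixing stationary trials and checking that gain (amplitude divided by radius) is acceptable against each observer's baseline. She should blank the dot at saccade onset to limit adaptation, and keep short saccades, since removing them hides the problem.

**3. Will acceptable gain mean accurate aim?**

No, because the ceiling protects only amplitude. Her saccades should point to where the dot was about 80 ms before they began. She should analyse direction separately, and slow the dot further if lag or scatter is excessive.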